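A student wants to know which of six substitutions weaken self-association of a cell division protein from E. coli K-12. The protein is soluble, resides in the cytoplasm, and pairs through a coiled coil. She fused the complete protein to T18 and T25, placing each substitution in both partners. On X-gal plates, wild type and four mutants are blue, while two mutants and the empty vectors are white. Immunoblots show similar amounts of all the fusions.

**1. When can full-length fusions conceal weakened self-association?**

The risk arises when a membrane-anchored protein associates through its periplasmic domain. Crowding in the membrane or bridging by native partners may keep defective mutants blue, although neither explanation is established. For such a protein, one removes the tail and anchor and expresses the tagged domain in the cytoplasm, without a signal peptide.

**2. Does this student need different constructs?**

She does not. Her protein is already soluble and cytoplasmic, so there is no anchor to concentrate it and no contact with periplasmic partners. The complete protein is the right construct, and trimming it would only risk disturbing its fold. She should read the plates as usual, comparing each mutant with wild type and the empty vectors.

**3. What can she conclude?**

The two white mutants have impaired self-interaction in this assay. Their normal abundance argues against degradation as the cause. The four blue mutants retain detectable interaction, although plate color does not measure affinity. She can proceed to test separately how each substitution affects division.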